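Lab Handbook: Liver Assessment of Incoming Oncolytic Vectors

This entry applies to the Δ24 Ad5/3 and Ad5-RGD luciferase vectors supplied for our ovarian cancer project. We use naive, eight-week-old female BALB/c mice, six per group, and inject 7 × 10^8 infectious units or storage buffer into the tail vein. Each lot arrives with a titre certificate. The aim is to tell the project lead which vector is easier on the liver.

1. Book two bleeds for all groups, including buffer controls, at 12 hours and at 48–72 hours. This step matters most. The early enzyme rise follows capsid-associated killing of liver macrophages (Kupffer cells) and can resolve by the second bleed. Late damage is tied to viral gene expression in the liver and can be serious. Neither sample can clear a vector alone.

2. Schedule imaging separately. A severalfold difference in brightness need not mean a difference in toxicity.

3. Log particles per mouse beside infectious units. Lots matched for infectivity may deliver different capsid loads.

4. Fix humane endpoints before dosing, and stay with the cages from 10 to 30 minutes afterwards. Lethargy, prostration and bluish extremities pass quickly and are easily missed. Continue checks through 72 hours to catch late illness.

5. Order ALT, AST and LDH on both samples. The transaminases report hepatocyte injury, while LDH gives a nonspecific indication of Kupffer cell death. Early ALT can look similar across capsids that differ on the other two.

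6. Run a one-way ANOVA for each time. Follow it with Dunnett's test against buffer or Tukey's test between vectors, to allow for multiple comparisons.

7. Compare the chemistry with weights and clinical signs. Where possible, count Kupffer cells by flow cytometry in additional mice at 12 hours, because LDH cannot identify which cells died.

8. For any new vector, dose or strain, first pilot 6, 12, 24, 48 and 72 hours against buffer, then retain an early and a late bleed. Support for the 12-hour timing and an early-only rise is slim, and other labs' late findings are mixed. C57BL/6 Kupffer cells take up less virus, higher doses or toxic transgenes may add late injury, and second doses may not reproduce the first response.

9. Limit the report's conclusions to mice. Human adenoviruses replicate poorly in them, so normal late values cannot establish patient safety.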